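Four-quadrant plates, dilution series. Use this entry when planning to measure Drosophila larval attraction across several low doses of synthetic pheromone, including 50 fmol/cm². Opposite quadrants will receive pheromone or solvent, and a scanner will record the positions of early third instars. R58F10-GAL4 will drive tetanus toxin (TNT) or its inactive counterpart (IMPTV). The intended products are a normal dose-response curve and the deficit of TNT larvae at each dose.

Larvae expressing IMPTV under R58F10-GAL4 are less drawn to dilute synthetic pheromone than non-expressing larvae, yet more drawn than TNT larvae. Treating their response as normal understates both attraction and the deficit.

1. Breed larvae with UAS-TNT and the driver's empty landing site. They express neither toxin and provide the reference curve, which makes this the step that matters most.
2. Run them beside both toxin groups at every dose, in matched backgrounds. A gap measured at one dose need not hold at another.
3. Calculate the non-expressing mean B, the IMPTV mean I and the TNT mean T at each dose. Give every difference a confidence interval, because a nonsignificant gap does not establish a match.
4. Record B − I as the loss without cleavage, so that it is not credited to silencing. Where the toxin lines express comparably, use I − T as a conservative measure of synaptic block.
5. Let I substitute for B only at doses where they agree within a narrow interval. Otherwise, draw the normal curve through B and plot B − T as the total deficit.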